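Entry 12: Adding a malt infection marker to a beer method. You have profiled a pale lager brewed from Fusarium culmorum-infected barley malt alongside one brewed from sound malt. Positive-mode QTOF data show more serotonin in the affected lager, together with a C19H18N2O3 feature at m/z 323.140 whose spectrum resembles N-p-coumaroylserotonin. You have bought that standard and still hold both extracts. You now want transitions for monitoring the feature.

Likely fault: Tuning on the standard selects 323.1 → 147.04, which can miss this marker completely. In such beer, the feature can give cinnamoyl at 131.050 in place of coumaroyl at 147.044. The missing oxygen sits on the amine half, so the precursor mass is identical. Neither raised serotonin nor a generally similar spectrum distinguishes the isomers.

Diagnosis: Open the lager's own product-ion spectrum and subtract the acyl ion from the precursor. A loss of 192.090 fits serotonin plus oxygen, whereas 176.095 fits serotonin itself. Then spike the standard into the extract. A separate peak with a different acyl ion excludes coumaroylserotonin.

Remedy: If you find cinnamoyl, monitor 323.1 → 131.05, try 103.05 and 77.04 as qualifiers, and tune collision energies on the affected extract. Retain the 147.04 channel during development. Confirm that your transitions coelute with the original feature and exceed the control response.

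Reporting: Give relative responses for a putative oxygenated cinnamoyl-serotonin derivative, since the amine's structure is unconfirmed. Evidence across cultivars and fungal isolates is lacking, so repeat the diagnosis for new materials.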